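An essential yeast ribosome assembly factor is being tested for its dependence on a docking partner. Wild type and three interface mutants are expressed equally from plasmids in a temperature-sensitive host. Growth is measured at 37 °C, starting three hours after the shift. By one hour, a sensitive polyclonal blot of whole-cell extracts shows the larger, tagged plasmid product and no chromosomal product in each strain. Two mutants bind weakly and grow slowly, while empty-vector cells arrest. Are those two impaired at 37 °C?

Start with how binding becomes growth. Cells need a working complex between the factor and its partner, and in a temperature-sensitive host two proteins might occupy that partner. Let M and R be the free concentrations of mutant and resident protein, Km and Kr their dissociation constants, and P the free partner concentration.

At equilibrium, the two complexes have concentrations PM/Km and PR/Kr. The mutant's share of bound partner is therefore:

(M/Km)/(M/Km + R/Kr).

When inactive resident protein persists and binds, a large Km costs the mutant much of its share, and growth understates what it could do alone. A persistent resident can also conceal defects if the protein forms mixed assemblies with itself. Either case calls for a depletion or deletion host. Findings differ among laboratories, so check what happens to the resident in each new system.

Here the blot has answered that question. The chromosomal product disappears two hours before measurement begins, including in cells expressing the mutants. With R effectively zero, the share becomes one, and no resident subunits remain to form mixed assemblies. The fraction of all partner that is occupied is M/(M + Km), which depends on the mutant's own abundance and affinity.

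The ordinary analysis is therefore right:

1. Grow independent transformants of each construct at 37 °C, alongside wild type and empty vector.
2. Fit the natural logarithm of blank-corrected optical density against time during exponential growth, keeping the three-hour starting point. The slope is the growth rate.
3. Divide each mutant's rate by that of the wild-type construct in the same run.
4. Report the ratios with their variation among transformants, together with the blot.

A reproducibly lower rate means that the mutant is impaired at 37 °C. It does not establish how the mutant behaves at cooler temperatures, but the question as asked needs no additional host.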